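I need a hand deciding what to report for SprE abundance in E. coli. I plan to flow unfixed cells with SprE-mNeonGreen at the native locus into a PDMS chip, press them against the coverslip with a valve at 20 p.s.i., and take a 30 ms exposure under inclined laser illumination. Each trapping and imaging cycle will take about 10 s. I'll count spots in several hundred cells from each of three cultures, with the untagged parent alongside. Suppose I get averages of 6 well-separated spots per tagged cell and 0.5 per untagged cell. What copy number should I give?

My starting point is the subtraction: 6 spots in tagged cells minus 0.5 in the parent leaves 5.5 attributable to the fusion. What I need to decide is whether many molecules could be going unseen.

I wonder first whether the squeeze could extinguish mNeonGreen. Pressing cells can expel water and crowd the cytoplasm, which helps slow the molecules enough to image them. But 20 p.s.i. is only about 0.14 MPa, comparable to the cell's own turgor, whereas unfolding a fluorescent protein's barrel by pressure takes hundreds of megapascals. Crowding also tends to favour compact, folded proteins. To turn a true dozen into six, compression would have to darken half the tags within seconds, and I see no plausible way for it to do that. The 10 s cycle also leaves little time for abundance to change.

Next I consider tags that are immature or missed in a single frame. mNeonGreen matures quickly, so I would roughly expect a dark fraction of a tenth to a third, depending on growth rate. The spots are well separated, which argues against much merging, and flattening keeps them near focus. Provided the cells aren't bleached by focusing with the laser beforehand, these losses should mean a modest undercount, without changing the scale of the answer.

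I would report about 5 to 6 detectable SprE-mNeonGreen molecules per cell, giving the background-corrected mean of 5.5, the raw values of 6 and 0.5, and the spread among the three cultures. I would state that this counts mature, fluorescent fusions, so total SprE is probably slightly higher, and I would apply no correction for compression.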